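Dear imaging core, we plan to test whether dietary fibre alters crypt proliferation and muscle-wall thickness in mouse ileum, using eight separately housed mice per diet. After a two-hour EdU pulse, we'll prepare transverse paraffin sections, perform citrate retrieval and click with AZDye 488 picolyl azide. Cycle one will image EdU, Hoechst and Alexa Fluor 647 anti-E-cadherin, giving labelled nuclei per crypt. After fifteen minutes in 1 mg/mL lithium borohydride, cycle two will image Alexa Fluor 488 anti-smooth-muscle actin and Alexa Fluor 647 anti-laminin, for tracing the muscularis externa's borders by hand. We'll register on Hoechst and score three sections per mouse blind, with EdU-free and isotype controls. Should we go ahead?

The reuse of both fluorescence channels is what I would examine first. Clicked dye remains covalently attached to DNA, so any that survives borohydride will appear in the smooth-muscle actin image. Nothing in the plan shows that it will fade, so I would ask whether the study still works with those nuclei as bright as before.

Carryover misleads when the old and new signals occupy the same structure, as in scoring a nuclear antigen in EdU-labelled cells, or when total channel intensity is the readout. You are instead tracing the muscularis externa by hand. After a two-hour pulse, EdU lies mainly in crypt nuclei, which resemble that continuous cytoplasmic band in neither shape nor position. Leftover E-cadherin would only outline epithelium, also away from the borders you need. As for proliferation, those images are collected before bleaching or restaining can affect them.

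I would go ahead as planned. Bright crypt nuclei in the second cycle would harm neither the counts nor the thickness measurements.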